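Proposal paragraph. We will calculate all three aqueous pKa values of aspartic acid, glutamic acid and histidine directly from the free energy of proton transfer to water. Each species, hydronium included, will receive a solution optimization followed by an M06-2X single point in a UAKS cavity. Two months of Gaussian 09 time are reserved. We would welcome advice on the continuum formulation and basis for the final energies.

Review. My attention goes to the use of raw continuum energies across several charge states. A continuum model divides space into solute and solvent, yet loosely held electrons spread into the solvent's share. Formulations deal with that spill differently, and when nothing is adjusted against experiment, the choice can displace the whole predicted scale.

Your series runs through zwitterions to anions, where the spill is greatest. Should you default to IEF-PCM, expect values that can be about two units high, probably partly for this reason. You could then describe a side chain as largely protonated at a pH where it has mostly lost its proton.

Please commit to D-PCM with explicit compensation for escaped charge. For amino acids it takes roughly half a unit to a unit off the root-mean-square error, apparently by removing upward bias, but only when compensation is switched on. State the route as `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`, and apply it to water and hydronium too. Allow for a root-mean-square side-chain error of two to three units, with individual errors sometimes larger. Do not spend the allocation on 6-311++G(2df,2pd), which raises the predictions and usually harms them, probably because the radii were fitted with small bases. Stay with 6-311++G**.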